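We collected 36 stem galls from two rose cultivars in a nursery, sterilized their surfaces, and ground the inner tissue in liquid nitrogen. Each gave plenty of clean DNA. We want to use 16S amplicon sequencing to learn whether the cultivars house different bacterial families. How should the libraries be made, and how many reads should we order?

Ground gall tissue yields mostly rose DNA, whose chloroplasts and mitochondria carry relatives of bacterial 16S genes. If B, C and M count the bacterial, chloroplast and mitochondrial products, the bacterial share is f = B/(B + C + M). N reads give Nf bacterial reads, so reaching the rarefaction plateau D requires N ≥ D/f. With general primers, f can be 0.01, so D = 10,000 demands a million filtered reads.

We must therefore shrink C and M. Primers 799F/1193R discriminate against C, and excising the bacterial band removes the longer M. Results vary between labs, from almost no host to over 90%, so sequence a pilot.

If host reads remain high, suppress whichever terms persist. Add oligos matching those rose organelle genes exactly, and bacteria poorly, to the first PCR. Give them 3′ C3 spacers to prevent extension and melting temperatures above the primers'. Start at five- to tenfold excess, tune, and retain size selection. Blocking both organelles can raise f roughly twentyfold in galls.

Sequence about three extracts with and without blockers, plus a blank, to check gain and lost taxa. Then budget D/f using your lowest f.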